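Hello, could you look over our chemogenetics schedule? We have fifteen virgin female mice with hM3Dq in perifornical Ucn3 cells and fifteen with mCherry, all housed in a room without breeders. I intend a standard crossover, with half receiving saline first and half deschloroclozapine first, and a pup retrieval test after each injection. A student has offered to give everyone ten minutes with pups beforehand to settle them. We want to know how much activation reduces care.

Give every female agonist at her first pup encounter, saline at the second and agonist at the third, and cancel the settling session. Meeting pups once without stimulation can establish parenting that activating these cells no longer overrides. The settling session risks erasing the effect in everyone, and the crossover risks it in half.

1. Habituate the mice to the room, handling and saline injections without pups. Do not screen for retrievers.
2. Give mCherry mice the same doses and sequence. Fix the injection-to-test delay and the session spacing, allowing enough time for washout.
3. Place two pups aged one to four days opposite the home nest. Test for five minutes from first snout contact, then remove them. Stop immediately after any bite.
4. Score pups retrieved, retrieval latency, nest time with pups and investigation bout length. Retain non-retrievers with censored latencies.
5. Test the group-by-session interaction. Controls should improve, while the deficit should appear mainly at the second agonist session. Continue even if the first looks ordinary.
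6. For individual scores, take d = saline − second agonist, separately for fraction retrieved and fraction of time in the nest with pups. Compute z = (d − mean control d)/s, with s the pooled within-group standard deviation of d. Average the two, reading higher values as stronger suppression.
7. Verify that controls improve and that locomotion, expression and injection placement do not explain the scores. Compare groups on the saline day, since lingering suppression would shrink d.

The score is unvalidated, so treat it as a trait only if it varies more in hM3Dq mice and tracks latency changes. The design cannot distinguish acute from cumulative effects. The order effect rests on limited optogenetic evidence, so if you have extra females, compare both starting orders with your agonist.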